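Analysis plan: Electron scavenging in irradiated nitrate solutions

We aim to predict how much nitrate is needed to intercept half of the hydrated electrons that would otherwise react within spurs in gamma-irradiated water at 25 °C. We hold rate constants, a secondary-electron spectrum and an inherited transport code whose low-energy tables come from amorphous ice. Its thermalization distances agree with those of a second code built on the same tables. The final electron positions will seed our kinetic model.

Both codes take their elastic scattering from ice, so their agreement does not validate either for liquid water. Even as correctly applied isotropic momentum-transfer values, those data deflect electrons too little. Separations can be severalfold too large, particularly below 20 eV, which would understate spur reactions and distort the nitrate estimate. Rescaling cannot repair all energies, so replacing the elastic module is our priority.

1. We will load elastic mean free paths λ derived from liquid-microjet measurements and ab initio calculations, with their matching differential cross sections, and calculate σ = 1/(nλ) using n = 33.4 nm⁻³.
2. At each energy, we will invert the cumulative distribution of (dσ/dΩ)sin θ to sample θ, keeping the azimuth uniform. Should angular data be unavailable, we will use liquid momentum-transfer values isotropically.
3. We will require σ(1 − ⟨cos θ⟩) to recover the liquid momentum-transfer cross section, roughly 3–10 times smaller than σ over 1–100 eV.
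4. We will retain ice vibrational losses. Below the tables, elastic values will rise toward zero energy, while vibrational values will peak near 1 eV and fall. We will vary both extrapolations.
5. We will check photoinjection distances below 2.5 eV and approximate continuous-slowing-down ranges above a few hundred eV. We will also check the radiolysis root-mean-square separation of 7–8 nm, first at 8–14 eV and then with our whole spectrum, multiplying Gaussian spur widths by √3.
6. If distances stay long at 5–15 eV, we will end tracks locally through transient anion capture, starting from gas-phase dissociative attachment divided by about seven, plus short-range autodetachment.
7. We will then run the kinetics and report the nitrate concentration with and without capture.

This recipe rests on one framework tuned to these benchmarks, and outside results are mixed, so step 5 must be repeated by anyone adopting it. Passing does not prove the capture mechanism. Classical trajectories are doubtful below 0.1–0.2 eV, and we will not extend our conclusions to ice, vapor or hot water.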